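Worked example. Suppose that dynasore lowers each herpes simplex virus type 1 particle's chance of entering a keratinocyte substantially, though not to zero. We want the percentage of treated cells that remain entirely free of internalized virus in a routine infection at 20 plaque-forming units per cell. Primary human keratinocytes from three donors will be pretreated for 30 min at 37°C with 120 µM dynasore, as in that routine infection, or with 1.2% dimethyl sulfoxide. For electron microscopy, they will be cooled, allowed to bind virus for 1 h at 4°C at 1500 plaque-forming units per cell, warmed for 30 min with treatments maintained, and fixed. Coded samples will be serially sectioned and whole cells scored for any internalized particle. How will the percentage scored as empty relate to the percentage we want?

The obvious reading is that the two percentages should agree. The cells and drug treatment are the same, coding prevents scoring bias, and serial sectioning means that a cell scored as empty really is empty.

However, the microscopy uses 75 times as much virus per cell, and a cell stays empty only if every particle fails to enter. If particles act roughly independently, the empty fraction is about e^(−m), where m is the mean number internalized per cell. Dynasore lowers m, while raising the dose increases it.

For a rough illustration, suppose treated cells average 0.2 internalized particles in the routine infection, so that about 82% remain empty. Scaling with dose gives a mean of 15 in the microscopy experiment, and virtually no empty cells. Even a routine mean of 0.05, leaving 95% empty, becomes 3.75, leaving about 2%. The drug is equally effective per particle at both doses.

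Could the other differences compensate? Binding in the cold may be less efficient or begin to saturate, and 30 minutes of warming may miss late entry. These effects would have to cut entry about 75-fold to restore agreement, which is unlikely when prebound virus can enter within minutes. Even a net tenfold increase would turn 82% empty into about 14%. Variation in susceptibility between cells would soften the fall without reversing it, and the solvent control cannot correct for it. The percentages would otherwise agree only at the extremes, such as when nearly every cell already takes up virus at the routine dose.

The percentage scored as empty will therefore underestimate the one we want, probably severely, and could be near zero despite substantial protection in a routine infection. Measure it at 20 plaque-forming units per cell with the routine timing, using serial sections or a single-particle fluorescence assay that distinguishes internalized from surface-bound virus.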